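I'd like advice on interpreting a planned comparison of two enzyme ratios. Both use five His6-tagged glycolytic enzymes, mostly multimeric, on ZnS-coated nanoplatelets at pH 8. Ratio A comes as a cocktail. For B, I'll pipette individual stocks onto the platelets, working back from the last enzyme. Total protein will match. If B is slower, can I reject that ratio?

Your samples differ in how they are put together as well as in what they contain. With binding that is prompt and hard to undo, a difference in preparation can persist into the measurement. Here it probably changes which enzymes adjoin one another on the platelets, so you could reject a good ratio for a fault in its assembly.

B has the likely disadvantage: reverse addition can give less flux than premixing, while pathway order can give more. Build both ratios from individual stocks, adding the first enzyme to the platelets first and the rest in sequence, 10 minutes apart with gentle mixing. Keep the final incubation equal. The evidence across labs is inconsistent, so make a premixed version of each ratio too. Run unshaken triplicates to check the order effect, and compare ratios only between samples assembled alike.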